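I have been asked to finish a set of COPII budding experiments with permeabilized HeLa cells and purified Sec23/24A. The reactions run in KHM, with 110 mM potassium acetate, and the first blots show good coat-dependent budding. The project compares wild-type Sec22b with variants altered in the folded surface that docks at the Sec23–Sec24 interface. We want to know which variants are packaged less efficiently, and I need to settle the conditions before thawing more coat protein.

I will keep KHM and run the comparison as planned. Acetate becomes a concern when probing the Sec24 B site, where it can bind the arginines that recognize carboxylates on export signals or 4-phenylbutyrate. For that question I would move the reaction, final wash, protein stocks and salt controls into chloride. Here, Sec22b docks at a separate site, and I am only changing that contact. Acetate supports ordinary budding well, so I will measure each variant against its input and compare it with wild type, alongside a reaction without coat.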